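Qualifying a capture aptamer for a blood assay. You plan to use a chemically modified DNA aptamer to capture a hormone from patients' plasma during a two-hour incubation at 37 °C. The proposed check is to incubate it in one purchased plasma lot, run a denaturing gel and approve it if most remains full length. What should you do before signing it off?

Test more lots. Half-lives of 2′-O-methyl/2′-fluoro RNA aptamers differ more than tenfold between human sera, and your DNA aptamer might likewise pass in one plasma and fail in another.

Incubate duplicates in your lot and at least three separate, identically handled human plasmas without heat inactivation. Sample at 0 and 15 minutes and at 1, 4 and 24 hours. Include a chemically similar reference aptamer to show each plasma's harshness, without making it a pass mark. If half-lives agree, keep your usual lot. If they differ severalfold, try retaining the panel and reporting each plasma separately.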